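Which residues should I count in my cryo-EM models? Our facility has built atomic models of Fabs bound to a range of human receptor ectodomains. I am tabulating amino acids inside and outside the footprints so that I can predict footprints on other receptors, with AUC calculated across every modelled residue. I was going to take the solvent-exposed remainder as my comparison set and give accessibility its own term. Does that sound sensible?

Use the whole remainder, including the interior. Your AUC counts buried residues as negatives, whichever instrument supplied the coordinates. Much of a table's power comes from the difference between surface and core composition, while footprints differ only weakly from other surface. An accessibility term will not win back everything that filtering discards.

From the training receptors, calculate log(footprint frequency/frequency everywhere else) for each amino acid, with pseudocounts. Sum these values over roughly 22 Å around each residue, giving distant neighbours less weight. Then blend in exposure, and test on unrelated receptors.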